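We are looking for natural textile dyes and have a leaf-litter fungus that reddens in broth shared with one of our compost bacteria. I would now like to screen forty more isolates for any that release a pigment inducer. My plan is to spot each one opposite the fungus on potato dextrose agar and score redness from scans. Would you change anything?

Keep the fungus sparse by pouring salts agar with no added carbon or nitrogen. Feed each organism only from its own 15 mm well filled with suitable nutrient agar, and score the thin hyphae facing the bacterium before contact. Potato dextrose agar, and even minimal agar, supports thick growth that could hide your hits, possibly because each cell gets too little inducer. This is untested for your fungus, so first try several spacings with your known partner, and confirm that the fungus alone spreads from its plug without reddening.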